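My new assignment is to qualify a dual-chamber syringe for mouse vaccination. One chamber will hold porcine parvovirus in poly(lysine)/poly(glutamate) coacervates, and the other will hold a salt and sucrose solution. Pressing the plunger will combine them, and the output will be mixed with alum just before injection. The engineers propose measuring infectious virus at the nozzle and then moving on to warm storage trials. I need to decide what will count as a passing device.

A nozzle titer comes from diluting the output and letting it infect cells. The mouse, however, receives the whole mixture, including salt, sucrose, polypeptides and any surviving droplets. Partly dissolved coacervates of 400-residue chains, given intramuscularly with alum to BALB/c mice, raise less IgG against this virus than free virus does, even unheated. Our syringe might dissolve them differently, so I must check its output.

I will look for droplets by microscopy at injection strength. Then I will compare unheated syringe output with free virus in buffer and free virus in the release solution at its final concentration, keeping antigen and alum equal. Another group will get polypeptides without virus. After titrating sera against native antigen, I will divide the syringe group's geometric mean IgG titer by each free-virus value and calculate confidence intervals.

Without the release-solution group, I could end up replacing the polymers in one chamber when the trouble lies in the other. Passing will depend on antibody response, and I will schedule warm storage afterward.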